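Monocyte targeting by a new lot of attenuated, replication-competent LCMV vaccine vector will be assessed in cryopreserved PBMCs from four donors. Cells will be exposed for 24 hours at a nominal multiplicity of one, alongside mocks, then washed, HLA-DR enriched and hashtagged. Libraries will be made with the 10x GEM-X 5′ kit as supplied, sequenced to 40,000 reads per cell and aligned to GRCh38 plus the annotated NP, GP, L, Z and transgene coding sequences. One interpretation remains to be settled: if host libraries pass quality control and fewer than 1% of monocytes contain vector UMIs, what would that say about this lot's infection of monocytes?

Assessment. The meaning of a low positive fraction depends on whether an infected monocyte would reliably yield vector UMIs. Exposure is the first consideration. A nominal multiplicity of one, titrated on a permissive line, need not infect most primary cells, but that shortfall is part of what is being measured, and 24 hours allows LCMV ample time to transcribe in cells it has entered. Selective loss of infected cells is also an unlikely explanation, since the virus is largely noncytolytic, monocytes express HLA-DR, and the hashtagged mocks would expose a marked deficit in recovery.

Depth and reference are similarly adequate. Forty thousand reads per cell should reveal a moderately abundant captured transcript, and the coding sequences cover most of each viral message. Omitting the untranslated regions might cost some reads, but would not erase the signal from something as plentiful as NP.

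The design also uses a replication-competent vector, which amplifies its RNA within the cell, so even partial capture could be enough to call a cell positive. Is it enough with an oligo(dT) primer, given that arenavirus RNAs have no poly(A) tails? Argument alone cannot decide this in either direction. What has been measured experimentally with these vectors is the only guide, and it indicates that the GEM-X 5′ kit as supplied picks them up well, possibly through internal priming. At this dose and time, about one monocyte in three usually carries vector UMIs, while lymphocytes rarely do and mocks are negative. That is a narrow base of evidence, and absolute sensitivity is unknown, but it concerns the same chemistry and kind of vector as this study.

The libraries will therefore be made unchanged and aligned to the reference containing the viral and transgene sequences. A positive fraction below 1% will be interpreted as likely poor infection of monocytes, pointing to a problem with the lot or the dose delivered. In that event, the lot's infectious titre will be remeasured on a permissive line before any further use.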